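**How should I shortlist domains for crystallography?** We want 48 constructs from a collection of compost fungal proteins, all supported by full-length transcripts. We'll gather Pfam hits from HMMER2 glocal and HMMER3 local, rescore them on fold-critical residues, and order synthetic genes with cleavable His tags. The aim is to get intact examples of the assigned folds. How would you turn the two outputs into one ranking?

**Best answer:** Broken gene models would normally worry me first, but your transcripts cover that.

A joint ranking assumes that scores from different sources are interchangeable. Yet a source that shows you only its best-looking candidates also shows you only its best-looking failures. HMMER3 returns prefiltered, high-scoring pieces, while glocal HMMER2 lets many poor alignments through. That is probably one reason why HMMER3's wrong-superfamily hits have more impressive fold-critical E-values. Sorting on those values could spend your synthesis budget on fragments of the wrong fold.

Calibrate the programs separately, expecting HMMER3 to need E-values about 100 to 1,000 times smaller for equal stringency. Search proteins of known structure against the library, map each superfamily to all its models, and label other hits as negatives. For each program, calculate FPR, the fraction of reported negatives at or below a given fold-critical E-value.

Next, pair your candidates' same-model hits that overlap by at least 90%, before discarding any. Average (1 − FPR) × model coverage across both programs, scoring a missing hit as zero, which pushes fragments down the list. Check the ranking on held-out superfamilies, then order your top 48.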